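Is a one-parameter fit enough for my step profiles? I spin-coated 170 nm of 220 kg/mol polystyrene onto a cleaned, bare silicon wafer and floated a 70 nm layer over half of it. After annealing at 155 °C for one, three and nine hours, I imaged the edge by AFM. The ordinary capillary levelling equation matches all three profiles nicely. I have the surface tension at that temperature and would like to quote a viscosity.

Yes, the ordinary fit is appropriate. An extra parameter is needed when the melt slips over a smooth, low-energy coating. On amorphous fluoropolymer, polystyrene above roughly 100 kg/mol has a slip length of about 300–350 nm even in slow levelling. Ignoring that would make a film as thin as yours appear several times less viscous than it is.

Your film, however, lies on bare silicon. Polystyrene chains adsorb there, and it is the surface used as the no-slip reference for this measurement. Long chains and a thin film are not by themselves grounds for a correction.

Keep your measured thicknesses fixed and fit v in:

∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³]

The viscosity is the surface tension divided by v. As a routine check, plot the three profiles against x/t^(1/4), with x measured from the original edge, and confirm that they overlap and give consistent values of v. Then quote the viscosity with its temperature and uncertainty. Take care over the thickness error, because thickness enters the flow rate as a cube.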